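On barely damp filter paper, Impatiens buds need about six days with Agrobacterium to take up new genes well. Why they need so long is unknown, but stopping at the usual two or three days makes usable tissue seem useless.

Certain altered enzymes also start late, leaving a bacterial suspension cloudy long after the normal enzyme has cleared it, and then clearing it quickly. In each case, a routine built around prompt responders writes off those that need longer.

Bear this in mind when sending us a request like the following.

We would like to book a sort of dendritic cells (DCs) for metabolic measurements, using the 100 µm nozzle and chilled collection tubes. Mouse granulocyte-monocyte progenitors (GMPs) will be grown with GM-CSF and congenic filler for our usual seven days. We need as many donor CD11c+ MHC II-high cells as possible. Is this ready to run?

We would ask you to move the booking. The seven days are a borrowed routine, and GMPs are the late responders. You would pay for a nearly empty tube and sacrifice a culture that was developing normally.

One week is right for monocyte-dendritic cell progenitors, whose DCs peak by about day 7. GMP-derived DCs peak after the second week, so postponing until day 9 is insufficient. Plan three weeks of culture, with half the GM-CSF medium renewed every three to four days, and book for days 16–21. Include CD32b in your panel, because most of these DCs should express it.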